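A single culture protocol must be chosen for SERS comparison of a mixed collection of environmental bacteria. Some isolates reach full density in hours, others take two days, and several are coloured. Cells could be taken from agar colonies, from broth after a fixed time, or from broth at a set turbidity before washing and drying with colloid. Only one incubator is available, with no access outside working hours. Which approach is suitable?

Agar colonies are the most suitable. Fixed-time broth catches isolates in very different growth phases, while a set turbidity would often be reached out of hours.

1. Grow everything on one medium, such as R2A, at 25 °C for 72 hours. Friday to Monday works well.
2. Lift isolated colonies without agar, wash twice in water and adjust to an OD600 of about 1.
3. Mix with a fixed proportion of colloid and dry, keeping the time after washing constant.
4. Measure three independent cultures per isolate, plus an agar-wash blank.

Fast growers will be physiologically older, so compare a few at 24 and 72 hours to check that age matters less than identity. Include any suspected Pseudomonas aeruginosa, whatever its colour, since drying may release pyocyanin from washed cells and swamp the spectrum at some ages. For coloured isolates, use 785 nm if available and record a colloid-free spectrum to identify pigment bands.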